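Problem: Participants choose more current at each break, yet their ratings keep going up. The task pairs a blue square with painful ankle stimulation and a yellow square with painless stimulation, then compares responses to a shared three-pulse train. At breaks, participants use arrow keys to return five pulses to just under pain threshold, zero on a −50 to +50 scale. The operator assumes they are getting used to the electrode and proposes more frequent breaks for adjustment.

Extra adjustments are unlikely to help. Self-chosen levels tend to feel stronger once delivery is automatic, even with a subthreshold target and two fewer pulses, and resetting may itself push the current too high. Tabulate current, mean rating and percentage painful for every block before assuming habituation. If the shared train hurts far more than half the time across colors, lower the target to −10 or shorten it to two pulses. These corrections are untested, so verify them in the full randomized task, and lengthen the painful conditioning train if it no longer hurts.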